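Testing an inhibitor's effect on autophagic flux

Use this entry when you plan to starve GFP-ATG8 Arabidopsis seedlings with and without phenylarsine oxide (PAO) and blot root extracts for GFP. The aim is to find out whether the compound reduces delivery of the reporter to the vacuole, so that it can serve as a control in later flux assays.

1. Confirm the question. Claims about recruitment require fractionation, because tagged early autophagy proteins look cytosolic in starved, PAO-treated roots yet partly pellet with membranes. Your flux readout holds wherever those proteins sit.
2. Extract total protein from starved and unstarved roots, with and without PAO, to capture both intact and cleaved reporter.
3. Blot without saturating the signal, and divide free GFP by free GFP plus GFP-ATG8, since vacuolar cleavage releases relatively stable GFP.
4. If PAO reproducibly blunts the rise caused by starvation, report reduced flux and adopt the control.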